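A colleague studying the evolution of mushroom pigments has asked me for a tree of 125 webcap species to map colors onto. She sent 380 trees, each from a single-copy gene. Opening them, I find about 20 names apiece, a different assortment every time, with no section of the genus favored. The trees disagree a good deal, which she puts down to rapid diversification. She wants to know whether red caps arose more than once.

Twenty of 125 means 84% missing, and that changes my plan. I'd trust hybrid weighted ASTRAL up to about 60%, but around 80% it may do worse than ordinary ASTRAL-III. Pattern matters too: clade-bound genes would steer me toward support-weighted ASTRID, whereas these are scattered. So I need Asteroid and unweighted ASTER beside ASTRAL-III, which can itself falter on the very sparsest data. I'll lean on Asteroid and show her any disputed clades. The cutoff is only loosely established, so if her answer hinges on it, I'll simulate with her gaps.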